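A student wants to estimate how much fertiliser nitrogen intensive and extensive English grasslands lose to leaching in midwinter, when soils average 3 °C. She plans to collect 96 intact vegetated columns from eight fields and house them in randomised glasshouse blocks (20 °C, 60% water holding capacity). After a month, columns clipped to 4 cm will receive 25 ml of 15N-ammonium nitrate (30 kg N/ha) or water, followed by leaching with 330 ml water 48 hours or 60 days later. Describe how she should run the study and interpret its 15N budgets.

She should keep the columns near 3 °C, outdoors under a rain shelter or in a lit cold room. Budgets obtained at 20 °C would describe growing-season retention and probably underestimate midwinter fertiliser leaching.

Sharing a glasshouse might seem to keep the comparison fair, but 17 °C of warming speeds microbial processes roughly three- to sixfold, and a month is ample for the grass to resume growth. Roots and microbes would capture nitrate that in winter would remain available to drain, especially over 60 days. Faster nitrification pushes the other way, so no simple correction exists. Fast-growing intensive swards may also respond most, potentially changing the ranking.

She can retain the randomised blocks, water controls and both leaching dates, using winter moisture and day length. She should measure 15N excess over controls in leachate, shoots, roots and soil, express each as a percentage of that applied, and treat the eight fields as replicates. Leachate recovery then estimates fertiliser loss in one winter drainage event, while unrecovered label represents gaseous loss plus measurement error.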